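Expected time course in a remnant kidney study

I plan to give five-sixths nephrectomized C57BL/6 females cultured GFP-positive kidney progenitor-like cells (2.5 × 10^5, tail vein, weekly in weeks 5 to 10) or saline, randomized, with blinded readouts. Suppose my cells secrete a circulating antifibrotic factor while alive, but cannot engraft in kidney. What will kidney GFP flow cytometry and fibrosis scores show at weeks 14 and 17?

Let's put the cells and the scar on separate timelines. Tail-vein cells mostly lodge in the lungs, where they can still secrete into the blood. Could they persist and keep treating the kidney? A substantial fraction would have to survive four to seven weeks after the last dose, whereas cultured cells delivered this way usually disappear within days. Lung GFP PCR could check that, but even survivors would be delivering the mechanism we proposed.

So we expect pulses of factor through about week 10. Does the benefit vanish when they stop? Fibrosis scores record accumulated scar, so collagen that was never deposited remains a head start. Erasing it would require treated kidneys to scar faster than controls, and we have no particular reason to expect that.

For flow, kidney autofluorescence can mimic rare GFP events, so we set gates on the saline kidneys.

We should therefore see GFP at background at both weeks 14 and 17. Provided the factor acted strongly enough during dosing, fibrosis should be lower than in controls at both times, with both groups worsening and the proportional advantage perhaps narrowing by week 17. Less fibrosis without kidney GFP is just what our hypothesis predicts.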